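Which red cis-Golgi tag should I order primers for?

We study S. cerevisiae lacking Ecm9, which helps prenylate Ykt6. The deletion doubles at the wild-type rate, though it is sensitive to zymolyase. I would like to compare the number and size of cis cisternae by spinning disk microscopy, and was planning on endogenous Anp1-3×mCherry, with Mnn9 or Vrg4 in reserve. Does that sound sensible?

I would start with Yol107w, a Golgi membrane protein that accepts C-terminal 3×EGFP in both wild-type and ecm9Δ cells.

Your three choices all serve mannosylation, since Vrg4 supplies the other two with GDP-mannose. Despite the normal doubling time, you may never recover tagged Anp1 or Mnn9 in this deletion. Both are also depleted from its Golgi, so even a viable fusion with a small tag could make cisternae appear lost.

1. Tag YOL107W in both strains side by side, with SEC7 as a positive control. If only your candidate fails, and only in the mutant, switch markers. Rare survivors may carry suppressors or shortened tags.
2. Check the red fusion's brightness and its colocalization with Anp1 in wild type. Its tolerability and cis specificity are not established.
3. In both strains, compare it with late-Golgi Sec7 in another color, and measure total and punctate signal before counting.
4. Restore ECM9 and see whether any difference reverses.

Lethality of the Anp1 fusion is only inferred from failed construction. To test it, tag a heterozygous diploid and dissect tetrads.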